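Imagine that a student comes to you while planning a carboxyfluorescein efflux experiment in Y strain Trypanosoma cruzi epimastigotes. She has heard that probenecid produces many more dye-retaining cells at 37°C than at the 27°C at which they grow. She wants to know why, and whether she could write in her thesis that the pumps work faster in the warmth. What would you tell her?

Tell her that the effect is real and its cause is unsettled. Probenecid moves only a small fraction of these cells into the bright gate at 27°C, and several times that fraction at 37°C. Faster pumping could account for this, because the untreated cells would empty more completely. But the drug might instead be more potent when warm, or the cells might load differently. The gate records only the contrast between treated and untreated cells, so she cannot cite a larger shift as evidence of more transporter activity.

She can still use the effect without explaining it. Have her keep 7.5 mM probenecid present through a 30-minute load with 5 µM carboxyfluorescein diacetate in RPMI with glucose, and through a 30-minute chase without dye. A sample taken between the two will show whether treated and control cells start out equally bright, and a viability stain will reveal dead cells. She should make 37°C her main assay, run 27°C beside it with its own control, and describe her result as probenecid-sensitive retention at each temperature.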